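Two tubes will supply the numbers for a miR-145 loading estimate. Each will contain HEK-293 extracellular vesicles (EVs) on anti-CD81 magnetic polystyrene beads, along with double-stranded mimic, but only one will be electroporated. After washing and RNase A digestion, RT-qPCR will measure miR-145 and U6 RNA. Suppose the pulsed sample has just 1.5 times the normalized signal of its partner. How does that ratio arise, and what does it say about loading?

A hasty report would call this poor electroporation, having assumed that everything surviving RNase is inside vesicles. In fact, mimic adsorbs to the coated beads, even without EVs, and some remains through washing and digestion. RT-qPCR counts it along with the cargo.

Let L be the signal that the pulse adds and B the background, taken for simplicity to be equal in both tubes. The unpulsed tube reads B and the pulsed tube reads L + B, so the ratio is

R = (L + B)/B = 1 + L/B.

If L is 1 and B is 2, R is 1.5. If B falls to 0.25, the same loading gives 5. A useful ratio therefore requires a small B. Extra washes or more RNase bring little further benefit, whereas blocking the beads before they meet the mimic removes part of the background. The procedure follows from this.

1. Incubate both EV-bead samples in electroporation buffer with poly(A) carrier RNA, starting with 25 µg/mL for 5 minutes at room temperature.
2. Add mimic to 10 ng/µL. Pulse one sample at 1 kV/cm, which is 200 V in a 0.2 cm cuvette.
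3. Transfer each into 5 mM EDTA and leave on ice for 45 minutes.
4. Collect the beads magnetically and wash once with 200 µg/mL RNase A in TE. Rotate in fresh RNase solution for 20 minutes at room temperature.
5. For the clearest separation, freeze both in RNase solution at −20 °C for three days. This lowers unpulsed signal more than pulsed signal, and costs about half of the endogenous U6.
6. Extract RNA and run RT-qPCR. For each tube, calculate ΔCq = Cq(miR-145) − Cq(U6). With doubling in each cycle, R = 2^(ΔCq unpulsed − ΔCq pulsed).

Set the 1.5 aside, and report miR-145 loading as R from a pair that has been blocked, digested and frozen identically.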